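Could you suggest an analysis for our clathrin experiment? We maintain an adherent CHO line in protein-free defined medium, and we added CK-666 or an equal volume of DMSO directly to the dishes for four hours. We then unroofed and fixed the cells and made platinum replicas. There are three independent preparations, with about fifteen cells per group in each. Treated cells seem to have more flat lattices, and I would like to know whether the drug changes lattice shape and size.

You can compare the treated cells directly with your DMSO controls. CK-666 experiments can mislead when the drug is given in 2–10% serum, where much branched actin survives and the role of Arp2/3 is underestimated. Your cells were grown and treated in protein-free medium, so that cause is absent. You need no starvation step or additional starvation control.

Code the images so that the scorer cannot tell the groups apart. For each cell, measure the exposed membrane area, classify every lattice as flat, domed or spherical, and outline it to obtain its area. Note contact with branched actin as you go, as the ordinary check that the drug acted.

Calculate lattice density, the proportion of each shape and the median flat lattice area per cell. Average these within each preparation, then report the three paired differences between drug and vehicle, with their mean and confidence interval. Lattices from one cell are not independent replicates. A consistent shift toward more and larger flat lattices can be read as an effect of the drug.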